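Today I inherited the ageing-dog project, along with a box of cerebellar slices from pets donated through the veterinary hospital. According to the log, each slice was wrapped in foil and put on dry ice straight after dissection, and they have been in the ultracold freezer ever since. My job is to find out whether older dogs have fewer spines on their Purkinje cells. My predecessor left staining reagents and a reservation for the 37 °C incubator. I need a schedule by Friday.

The log mentions no fixative, so the enzymes in these slices will get to work as soon as I thaw them. The incubator would help Golgi-Cox solution diffuse, but the tissue would probably be digesting itself before the stain got inside. I could end up with a small fraction of the neurons and almost no spines, then mistake the damage for ageing. Even the bench is too warm. I want the jars in ice water for a month.

That will cost me some distal dendrite. Since my question concerns spines, I can live with it and sample close to the soma in every dog.

Here is what I will do.

1. In the hood, I will mix mercuric chloride, potassium dichromate and potassium chromate to a final 1% each, and get the bottle cold before touching any tissue. I will skip silver nitrate recipes, which on ice would be likely to give me mostly vessels.
2. I will let each slice yield just enough to the blade to cut a 3 mm piece, then drop it straight in.
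3. The tightly capped jars will sit in ice water inside a lightproof cooler. I need someone to add ice whenever I am away. Failing that, I will use the 4 °C fridge.
4. I will swap in new, cold solution on days 1, 8, 15, 22 and 28.
5. On day 30 the pieces will go into 30% sucrose, and three days later I will cut 100 µm cryosections and develop them.
6. I will count somata per field, spines per 100 µm and Sholl crossings, taking care not to trace capillaries.

A good crop of cell bodies around day 15 must not tempt me to finish, because spines and branches will still be filling.

The basis for all this is a small amount of human work, and I cannot assume dogs behave identically. I will begin with cold and warm pieces from one dog, matched for region and depth, which will also show how much reach I am giving up.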